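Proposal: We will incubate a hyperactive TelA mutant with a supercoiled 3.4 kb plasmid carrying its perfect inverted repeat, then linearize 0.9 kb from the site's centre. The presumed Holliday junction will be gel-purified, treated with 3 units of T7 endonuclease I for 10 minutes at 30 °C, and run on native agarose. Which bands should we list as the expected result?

Review: Any list drawn from the textbook would assume that an enzyme cuts an unusual substrate as it cuts a standard one. When a structure is identified by its fragments, extra cuts can make the right structure look wrong. Here the standard rule, cleavage of two opposing strands, predicts two-arm products of 3.4, 5.0 and 1.8 kb. If those were faint, you might reject a real junction.

They probably will be faint. T7 endonuclease I converts junctions made by hyperactive TelA at perfect inverted repeats mainly into single arms, as though all four strands were cut, even in a digest this mild. Symmetry may be responsible, but that is unproven, and an asymmetric centre is no dependable cure.

Please list 2.5 and 0.9 kb as the main bands, with the shorter staining more weakly, and the two-arm products as secondary. Ordinary telomere resolution gives the same arm lengths, so add a lane of purified junction without nuclease. Also digest unreacted linear plasmid, to exclude cutting of the site itself.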